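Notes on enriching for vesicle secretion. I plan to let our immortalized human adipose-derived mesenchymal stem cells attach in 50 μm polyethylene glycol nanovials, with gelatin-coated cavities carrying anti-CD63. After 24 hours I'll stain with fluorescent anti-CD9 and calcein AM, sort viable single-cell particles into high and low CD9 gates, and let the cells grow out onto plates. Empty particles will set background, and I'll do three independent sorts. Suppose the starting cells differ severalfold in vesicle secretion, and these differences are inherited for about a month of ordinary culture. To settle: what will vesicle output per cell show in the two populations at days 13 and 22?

Let's follow what touches these cells, starting with the particle. Polyethylene glycol is fairly inert, while gelatin supplies adhesion and a different mechanical setting from plastic. Could that alter their differentiation potential, and secretion with it? Both gates get the same brief exposure and then grow on plates. To change our answer, the particles would have to overwrite an inherited secretion difference or affect the two groups in opposing ways. Neither is likely, and multipotency only needs separate testing if we intend to use it.

Next come the antibodies. Anti-CD63 captures vesicles, but anti-CD9 can also label the cell's own surface, so we may partly select large or CD9-rich cells. That would defeat enrichment if cell staining dominated and were unrelated to secretion. With severalfold secretion differences accumulating for 24 hours, it more plausibly just reduces sort purity. Empty particles cannot reveal this contribution, so we can check cell-loaded particles without anti-CD63, or image whether fluorescence lines the cavity.

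Finally, calcein, bound antibody and sorting could briefly stress the cells or affect adhesion. These exposures are short, the hydrogel offers some protection from shear, and turnover and division will have removed most of the label well before day 13. A lasting effect large enough to reverse the ranking is implausible.

We should therefore find that the high-CD9 population releases more vesicles per cell than the low-CD9 population at both day 13 and day 22, since both fall within the stipulated month of inheritance. The gap will probably be smaller than that between the sorting gates, because some of the original brightness was noise or transient variation, and it may narrow by day 22. We should collect at matched density over equal intervals, subtract a medium blank and divide by viable cell counts at collection.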